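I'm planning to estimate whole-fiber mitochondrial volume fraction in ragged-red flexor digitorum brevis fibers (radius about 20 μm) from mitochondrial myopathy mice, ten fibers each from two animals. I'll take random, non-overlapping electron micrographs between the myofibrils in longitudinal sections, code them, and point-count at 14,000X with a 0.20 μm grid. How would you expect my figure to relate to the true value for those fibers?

Consider what one of these fibers has been doing before you fix it. Faced with a failing respiratory chain, it has kept making mitochondria and has piled many of them beneath the sarcolemma. Those accumulations are what make it ragged-red, and micrographs taken between the myofibrils will miss them.

In a fiber of radius 20 μm, the outer 1 μm holds about 10% of the volume. Omitting it would matter little if it resembled the interior, but here it is packed with mitochondria and may be several micrometers deep. As a rough illustration, with an interior at 15% mitochondria and a 1 μm rim at 60%, the true value is about 19%, so you would be nearly a quarter too low. With a 3 μm rim, occupying 28% of the fiber, the truth is about 27% and you would be about 45% too low.

The fiber also becomes hypoxic between dissection and fixation, and its mitochondria may swell, pushing your count upward. Prompt fixation of such a small muscle should keep that well below the sampling loss.

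I would expect your figure to underestimate the whole-fiber value substantially, roughly by a fifth to a half depending on the rim, although it should fairly describe the intermyofibrillar region. To get the whole-fiber value, sample systematically from a random start across complete transverse profiles, right out to the sarcolemma, or count rim and core separately and weight each by its share of the cross-sectional area.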